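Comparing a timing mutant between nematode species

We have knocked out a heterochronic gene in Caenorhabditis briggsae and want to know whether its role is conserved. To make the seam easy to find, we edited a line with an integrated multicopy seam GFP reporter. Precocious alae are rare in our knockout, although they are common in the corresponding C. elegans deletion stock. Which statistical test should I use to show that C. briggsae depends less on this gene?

No test on those two strains can separate a species difference from an effect of your GFP array. In C. elegans lin-42 nulls, the usual seam marker, scm::gfp, can turn an almost universal early-alae phenotype into a rare one. Another hypodermal reporter, mlt-10::gfp, also suppresses it, while an elt-5 mCherry reporter apparently does not. Whether this happens in C. briggsae or with other genes is not established, so check your particular construct.

Outcross the knockout and recover homozygous mutant lines with and without the array. Rear them together in time, on separate uncrowded plates with abundant food. Follow individuals through their molts to establish a staging landmark for this species. Then use DIC to sort animals into those with no, partial or complete alae.

Use Fisher's exact test twice, once for any alae and once for complete alae. Around 20 animals per line will uncover a drastic effect, while pinning a midrange frequency to within ten percentage points takes around 100.

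Base the conservation claim on unmarked mutants of both species. A healthy-looking reporter parent cannot clear the array, since it has no precocious alae to suppress.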